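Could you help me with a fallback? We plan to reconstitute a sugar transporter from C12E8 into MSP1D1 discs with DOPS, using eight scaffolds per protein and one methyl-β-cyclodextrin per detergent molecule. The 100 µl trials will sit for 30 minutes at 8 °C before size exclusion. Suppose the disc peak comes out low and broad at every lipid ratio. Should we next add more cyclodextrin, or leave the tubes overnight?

Look first at what all those trials share: a solubilising agent is withdrawn suddenly from a cool mixture that still has to organise itself. If withdrawal outruns organisation, components can be stranded in irregular particles, and changing their proportions may never address the trouble.

In your tubes, detergent capture is probably the quick event and lipid exchange the laggard. Empty discs made cool in this way give lower, broader, earlier peaks, though the size of the effect on loaded discs is unknown. You might abandon a perfectly usable transporter. Extra cyclodextrin can strip lipid, and I wouldn't expect much from waiting, since prolonged incubation even at 20 °C brings no advantage.

Change the temperature next. Although DOPS is above its phase transition at 8 °C, it needs more warmth than that to assemble well with cyclodextrin. Give fresh mixtures 5 minutes at 30 °C, mix in the same equimolar dose all at once, and incubate for 10 minutes. Then spin and run the column cold. If temperature was the obstacle, the peak at 280 nm should be taller and narrower. Should the transporter prove heat-sensitive, take the lowest temperature that gives a sharp peak and preserves activity.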